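Two-color imaging is meant to show how much internalized IL-10 receptor reaches compartments carrying the autophagy marker LC3. It finds little overlap, probably because each receptor passes through quickly. Slowing traffic and breakdown with a drug reveals substantial delivery.

Metabolite screens seek the molecule behind a drug's effect, often among those that rise most inside cells. Yet the active one can fall there, possibly because it is secreted into the medium. Both methods risk mistaking a short stay for a small supply.

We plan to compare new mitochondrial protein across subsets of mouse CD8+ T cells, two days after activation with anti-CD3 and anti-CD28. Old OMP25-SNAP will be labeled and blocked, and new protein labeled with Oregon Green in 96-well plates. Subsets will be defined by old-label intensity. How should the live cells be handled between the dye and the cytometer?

Any handling time lets a measured product depart, which penalizes the group where it stays most briefly. Like the receptor or metabolite, labeled OMP25 moves on, in this case to lysosomes by autophagy. Cells with little old label lose it fastest, so the standard warm washout would misclassify them as weak producers. Here we can read before the wait, reserving the drug for a check.

1. Label with 5 µM dye for 30 minutes at 37°C.
2. Wash two or three times at 4°C, omitting the warm rest.
3. Hold on ice and acquire immediately to estimate synthesis. Confirm that signal exceeds tag-negative and freshly blocked controls.
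4. Chase separate aliquots at 37°C with 20 nM bafilomycin A or vehicle for 30, 60 and 120 minutes. Score drug-sensitive fading as turnover.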